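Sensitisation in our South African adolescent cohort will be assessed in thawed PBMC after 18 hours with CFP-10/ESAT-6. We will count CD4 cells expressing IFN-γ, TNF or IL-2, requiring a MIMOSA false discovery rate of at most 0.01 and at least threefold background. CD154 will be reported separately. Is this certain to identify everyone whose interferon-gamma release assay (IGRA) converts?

It is not. The rule works, but detects only about two thirds of recent converters and nine tenths of persistently positive people. Subtracted CD154 is no remedy, since it is present in most participants before conversion and, unlike the cytokines, shows no significant rise afterwards. As experience with CD154 differs among laboratories, we will check it in our own IGRA-negative and IGRA-positive donors before giving it any role in classification. We will retain both cytokine thresholds and describe samples that fail them as having no detected response.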